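Dear Priya,

Golgi export imaging is meant to reveal which factors send proteins onward. Disable the sorting factor AP-1, however, and fluorescent cargo can leave at normal speed, through tubules drawn along microtubules. The defect emerges once microtubules are disrupted.

Bacteria engineered to insert phosphoserine at a stop codon mislead too. Without the termination factor RF1, failed insertions are filled with ordinary amino acids, so plentiful protein can carry little phosphate. Both readouts accept output from an unintended source.

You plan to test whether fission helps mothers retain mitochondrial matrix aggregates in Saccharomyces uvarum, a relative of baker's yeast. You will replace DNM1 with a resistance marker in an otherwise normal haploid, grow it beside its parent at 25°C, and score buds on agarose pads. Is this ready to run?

You too would disable one process and count only the end product, letting any replacement take the credit. In baker's yeast, deleting DNM1 leaves fusion to weave nets that gather aggregates, preserving or even improving retention. These are your Golgi tubules. I suspect your species does likewise, and you could wrongly dismiss fission.

So please image the mutant first, looking for aggregates in nets. Then delete FZO1 from it, and confirm tubular shape and absent fission with frames every ten seconds. Make dnm1Δ fzo1Δ your main test. Slower clustering and more inheritance would support a role for remodelling, since fusion is also missing. Add dnm1Δ mgm1Δ to probe whatever clustering continues through the matrix.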